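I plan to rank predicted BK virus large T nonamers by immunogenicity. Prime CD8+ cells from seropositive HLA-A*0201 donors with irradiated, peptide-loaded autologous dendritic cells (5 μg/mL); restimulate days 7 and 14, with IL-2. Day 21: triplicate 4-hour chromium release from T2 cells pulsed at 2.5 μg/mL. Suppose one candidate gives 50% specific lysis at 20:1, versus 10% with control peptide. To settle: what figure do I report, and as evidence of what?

Both the priming cells and the targets receive ready-made nonamer. T2 cells are TAP-deficient, and added peptide binds directly to their surface HLA-A2. Nothing in the assay requires the peptide to be cut from large T, transported into the endoplasmic reticulum or loaded in competition with other peptides.

This limits the claim substantially. A predicted binder may never be produced by the cell, and could still give 50% lysis here. Also, 2.5 μg/mL is roughly 2 μM, enough to load far more copies than natural processing usually supplies, so low-avidity T cells can kill these targets yet ignore infected cells. Seropositive donors make a memory response plausible, but three rounds of dendritic cell priming and restimulation can also expand naive or cross-reactive cells. The control peptide establishes specificity and says nothing about processing.

The figure to report is 40 percentage points of peptide-dependent lysis at an effector-to-target ratio of 20:1, with both underlying values shown (50% and 10%). Give the triplicate spread and the number of donors responding out of those tested, treating donors as the independent replicates.

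This is evidence that the peptide can expand CD8+ cells in vitro that kill peptide-loaded, HLA-A2-positive targets. Candidates can be ranked on that basis, preferably within each donor and across several effector ratios. The ranking may differ from that of the epitopes displayed during infection.

To establish natural presentation, test the same effectors against HLA-A*0201-positive, processing-competent cells expressing full-length large T, or against BK-infected cells, with no added peptide. Include antigen-negative targets, HLA-A2 blocking or mismatched targets, and peptide-pulsed targets as a positive control. Titrate the peptide too, since low avidity could explain a negative result.

Until those targets are recognised, the wording should be "candidate epitope, immunogenic in vitro, with natural processing untested."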